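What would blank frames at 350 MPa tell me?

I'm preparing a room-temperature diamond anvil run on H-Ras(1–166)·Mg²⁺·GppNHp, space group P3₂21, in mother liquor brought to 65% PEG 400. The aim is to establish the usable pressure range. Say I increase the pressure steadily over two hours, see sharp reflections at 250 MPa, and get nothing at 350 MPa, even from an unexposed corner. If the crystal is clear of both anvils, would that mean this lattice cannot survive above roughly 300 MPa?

No. It would mean that the crystal lost order along the route you took. This crystal form loses diffraction when compressed continuously past 300 MPa in concentrated PEG, but it can diffract well at 500 MPa and beyond if it first spends a night at lower pressure. You could be writing off half or more of your range.

Here is how to run it.

1. Load a fresh crystal. Your medium is fine, as 55–65% PEG 400 is workable.
2. Go to about 200 MPa and stay there overnight. This is the change that matters, so resist pushing on just because the spots still look good.
3. Next day, climb to 500 MPa and collect, then explore higher if you need to.

Those settings aren't optimized. The evidence is qualitative, and the best holding pressure, minimum wait and ramp rate are still open.

If you do end up with a blank crystal, it can answer a useful question. Leave it at your target overnight and shoot a region that hasn't seen the beam. Whether that restores diffraction isn't established, but if the spots return, waiting at the target is enough.

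Be careful about explaining any of this in a paper. A continuous ramp might produce a mixture of conformers that disrupts the lattice, with the pause allowing a cooperative switch. It is also possible that the extra hours in PEG just make the crystal tougher. If your argument depends on which is true, soak another crystal equally long at ambient pressure in the same medium, and compress it at the same rate as the held one. You can skip that control if you only need data.

Plan for the extra night, and keep the hold if it gives usable diffraction. If it doesn't, try a much slower ramp, a different medium or another crystal form before settling on a limit.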